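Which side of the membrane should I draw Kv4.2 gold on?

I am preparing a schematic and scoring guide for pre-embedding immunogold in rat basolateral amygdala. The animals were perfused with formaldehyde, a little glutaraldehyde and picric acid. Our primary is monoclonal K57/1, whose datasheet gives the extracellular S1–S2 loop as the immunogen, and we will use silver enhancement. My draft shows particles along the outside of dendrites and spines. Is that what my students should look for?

Best answer: The detail that matters is the clone, K57/1, used in aldehyde-fixed rodent brain. Although raised against an extracellular loop, it labels the cytoplasmic side in such tissue. Draw the particles just inside the extrasynaptic membranes of somata, dendrites and spines, and mark the predicted epitope separately. Students following your draft could discard most of the specific label as background.

Grain size and oblique cuts do not account for this, because peroxidase and replica labeling point to the same side. The evidence is qualitative and limited to this antibody, so verify it in your material:

1. Start from how this clone behaves in similarly fixed tissue, giving that priority over the datasheet's topology.
2. Run a permeabilized pilot. Suitable conditions are 4% formaldehyde, 0.05% glutaraldehyde and picric acid, followed by sucrose cryoprotection and freeze-thawing.
3. Count particles on both sides of membranes cut cleanly in cross section. Label parallel sections with an antibody against the intracellular Kv4.2 C-terminus, and compare side and distribution.
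4. Add a method with different weaknesses. Peroxidase product spreads, but should lie within dendrites. SDS-digested replicas avoid penetration limits and should show gold on the protoplasmic face. Inspect the exoplasmic face too.
5. Process Kv4.2 knockout and wild-type mouse tissue identically, ideally with an independent marker for the relevant cells. Accept the inner labeling if it disappears in the knockout and matches the C-terminal antibody.
6. Write the scoring guide around the side you observe. If you later double-label replicas with an antibody that marks the opposite face, use matched complementary replicas.

Keep the legend cautious about the cause. Processing might move the loop, or the assumed topology might be inaccurate, but neither has been shown, and a knockout cannot identify the bound epitope. The pattern does not overturn native topology or predict how live cells or other extracellular antibodies will label.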